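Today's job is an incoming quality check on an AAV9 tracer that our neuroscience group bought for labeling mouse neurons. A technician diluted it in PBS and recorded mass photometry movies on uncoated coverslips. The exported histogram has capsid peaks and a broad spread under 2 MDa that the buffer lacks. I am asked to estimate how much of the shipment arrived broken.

I cannot call that spread debris yet. Intact rAAV8 gives similar counts, apparently by landing on glass and leaving again, which buffer alone cannot mimic. Whether AAV9 does so needs checking. I will restore the negative masses and calculate unbinding/(binding + unbinding) in mirrored capsid windows. A value approaching 0.5, with a matching spread between −2 and 0 MDa, would suggest background. Then I will request sedimentation velocity at 230 and 260 nm. If nothing sediments more slowly than capsids, the spread is background. Until then, it stays unassigned.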